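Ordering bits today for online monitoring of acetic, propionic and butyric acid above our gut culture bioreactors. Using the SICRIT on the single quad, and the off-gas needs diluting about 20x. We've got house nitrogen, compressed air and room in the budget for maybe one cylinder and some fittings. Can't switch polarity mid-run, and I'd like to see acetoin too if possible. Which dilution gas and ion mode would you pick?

I'd use house nitrogen and negative mode, monitoring acetic, propionic and butyric acid at m/z 59, 73 and 87. Nitrogen keeps oxygen away from the cultures and limits the nitrate background that air plasmas produce. If the signal is weak, try filtered compressed air, since oxygen can help deprotonation.

Measure acetoin separately by GC or a Voges-Proskauer assay. It is an isomer of butyric acid, so in positive mode both appear at 89 and your single quad can't separate them. It should respond much less in negative mode, but check a standard at 87.

I'd skip the cylinder unless the house supply gives dirty blanks, and order these:

1. Get a hydrocarbon trap and two flow controllers or rotameters. Start with 100 mL/min of off-gas in 1.9 L/min of nitrogen, making sure the total exceeds the inlet's draw.
2. Add an overflow tee vented to extraction, so the instrument can't suck on the reactor.
3. Use short PFA lines heated to about 70 °C, and dilute close to the reactor, because these acids stick to cold, wet surfaces.
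4. Fit a foam trap and a hydrophobic filter to protect the source.

Calibrate with spiked medium at the reactor's temperature, pH and gas flow. Log pH throughout, because near neutrality a drop of 0.3 units roughly doubles the headspace acid.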